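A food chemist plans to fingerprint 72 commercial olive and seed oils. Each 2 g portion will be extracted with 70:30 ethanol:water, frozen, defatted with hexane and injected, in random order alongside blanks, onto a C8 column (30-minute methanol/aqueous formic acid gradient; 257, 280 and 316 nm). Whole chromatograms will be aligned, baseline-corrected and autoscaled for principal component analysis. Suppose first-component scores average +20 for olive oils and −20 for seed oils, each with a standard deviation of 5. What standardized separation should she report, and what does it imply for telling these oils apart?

She should report a standardized separation (Cohen's d) of 8, meaning that the first component distinguishes these olive and seed oils almost perfectly. The means differ by 40 units and the pooled standard deviation is 5. A cutoff at zero lies four standard deviations from each mean, so with roughly normal scores she should expect no overlap among the 72 oils.

Could autoscaling have created the gap by magnifying baseline noise? Principal component analysis never sees the oil labels, and random injection order keeps drift from lining up with oil type, so noise would tend to blur the groups. The separation also makes chemical sense, because olive oils carry characteristic phenolics that seed oils largely lack.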